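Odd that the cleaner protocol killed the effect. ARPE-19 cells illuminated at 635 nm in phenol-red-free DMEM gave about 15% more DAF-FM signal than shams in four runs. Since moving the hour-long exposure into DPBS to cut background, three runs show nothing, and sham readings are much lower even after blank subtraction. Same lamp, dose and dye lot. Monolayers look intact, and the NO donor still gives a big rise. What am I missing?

My best bet is that you removed the fuel. DMEM supplies glucose and often pyruvate, while plain DPBS has neither. Without substrate, these cells can lose both baseline signal and the red light response, possibly because mitochondrial electron supply falls. The donor only shows that the dye works.

Before changing the dose, add 8 mM sodium pyruvate to DPBS with calcium and magnesium during exposure. Don't assume another fuel will do, as succinate can reverse the response.

You also removed arginine, which NO synthase needs. On one plate, compare pyruvate, 5.5 mM glucose with and without 0.4 mM arginine, your current DPBS and DMEM, each with shams and with or without 1 mM L-NAME (allow a 60 minute pretreatment). Look for both baseline and response to recover. The initial rise can resist L-NAME, so confirm it with the NO scavenger cPTIO.

If only DMEM works, illuminate cell-free DAF-FM free acid in it to check for an artifact. If that's negative, expose in DMEM and switch to DPBS just for reading.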